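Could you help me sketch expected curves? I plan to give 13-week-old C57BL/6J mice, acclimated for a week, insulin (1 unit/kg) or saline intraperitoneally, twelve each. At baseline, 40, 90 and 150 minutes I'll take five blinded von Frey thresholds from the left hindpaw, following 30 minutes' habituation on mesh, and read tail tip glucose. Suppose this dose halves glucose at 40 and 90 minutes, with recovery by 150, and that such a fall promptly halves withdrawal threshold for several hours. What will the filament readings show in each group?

The insulin group should fall to about half its baseline threshold by 40 minutes and stay there at 90 and 150 minutes, while the saline group stays roughly level. As percentages of baseline, sketch 100, 50, 50 and 50 for insulin, and about 100 throughout for saline. If your baseline were 1 g, the insulin mice would withdraw at around 0.5 g.

The glucose curve has a different shape, running about 100, 50, 50 and 100 per cent after insulin. Because the hypersensitivity you assume lasts several hours once triggered, it outlasts the hypoglycaemia, and the two curves separate at 150 minutes.

Handling, injection and tail sampling could raise glucose briefly and nudge thresholds in either direction. However, both groups get the same needle, habituation and testing, so that stress would have to act very differently between them to create or erase a twofold gap. In acclimated mice, expect at most a modest glucose bump and a little threshold drift in the saline curves. Taking the filament readings before each tail sample also limits the immediate effect of sampling.

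Average the five readings to give one value per mouse at each time, and plot group means with twelve animals each. Individual values will scatter, but the groups should overlap at baseline and be clearly apart at all three later times.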